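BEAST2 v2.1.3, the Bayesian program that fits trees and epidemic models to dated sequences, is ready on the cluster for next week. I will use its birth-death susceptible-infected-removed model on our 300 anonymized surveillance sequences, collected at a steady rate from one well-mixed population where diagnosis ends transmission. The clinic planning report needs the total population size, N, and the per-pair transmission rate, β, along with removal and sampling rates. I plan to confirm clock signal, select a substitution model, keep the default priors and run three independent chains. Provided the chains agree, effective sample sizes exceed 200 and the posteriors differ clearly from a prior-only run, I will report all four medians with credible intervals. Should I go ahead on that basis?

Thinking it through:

Your population suits the model in two important respects. Good mixing means hidden structure is unlikely to distort the tree, and diagnosis ending transmission matches the assumption that sampling removes a case. Weak dating information could matter, but your clock check addresses that.

The harder question is whether even a perfect tree separates four parameters. Early on, each case transmits at about βN, so growth equals βN minus the removal and sampling rates. The tree informs that difference and the product of βN and the sampling rate. As susceptibles are used up, growth slows, initially in proportion to β²N times the accumulated person-time of infection. That gives three well-informed combinations for four unknowns.

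Suppose you quadruple N and halve β. Then βN doubles while β²N stays the same. Halve the sampling rate and raise removal to restore the original growth, and all three combinations are unchanged, although the population is four times larger. Observing the epidemic well into its decline can help separate these alternatives, but having 300 sequences does not guarantee that. Otherwise, the default priors, which know nothing about your population, may largely decide where the estimates land, with N and β erring in opposite directions.

Your checks would not expose this. Agreeing chains and effective sample sizes above 200 indicate that you have explored the same posterior adequately, without establishing its accuracy. The posteriors can also move far from the priors simply because the combinations are constrained, while the individual values remain dependent on the priors. The model's approximate handling of the epidemic trajectory could add bias that every chain shares.

I would not report all four on that basis. I am confident the checks are insufficient, though unsure how large the error would be. Anchor the removal rate with a prior from independent clinical information, and test recovery on simulated datasets like yours across several known population sizes, reporting N and β for planning only if they are recovered reliably.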